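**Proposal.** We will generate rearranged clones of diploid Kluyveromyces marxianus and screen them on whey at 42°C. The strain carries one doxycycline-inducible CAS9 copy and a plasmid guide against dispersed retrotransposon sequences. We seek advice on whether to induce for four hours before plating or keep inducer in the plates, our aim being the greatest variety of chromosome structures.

**Review.** The second option makes cells proliferate under stress, which promotes those least subject to it. In cultures gene-edited using polyethylenimine, edited cells can lose ground, probably because they received the most toxic reagent. Here the advantage would go to cells that lose CAS9 and stop changing, so the expected extra variety may never appear.

Limited evidence from diploid baker's yeast supports this suspicion. Continuous cutting reduces survival about a thousandfold, and most survivors lack CAS9. They are still altered, probably because cutting causes that loss, but carry only the three or so changes that a pulse provides.

I recommend four hours followed by washing. Since the species and promoter differ, pilot both options, plating a thousandfold more cells on inducer. Compare viability, CAS9 genotype and alterations per clone, without discarding clones that lack the gene.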